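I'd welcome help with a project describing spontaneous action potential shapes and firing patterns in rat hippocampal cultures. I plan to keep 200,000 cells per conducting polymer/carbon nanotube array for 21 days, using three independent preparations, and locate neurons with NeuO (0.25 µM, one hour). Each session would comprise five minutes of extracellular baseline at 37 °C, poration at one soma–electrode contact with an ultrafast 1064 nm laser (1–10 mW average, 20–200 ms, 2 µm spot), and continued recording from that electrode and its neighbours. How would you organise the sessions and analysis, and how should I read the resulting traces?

Let's draw one timeline, with baseline on the left, the laser in the middle and the porated recording on the right, and ask what changes across that line besides our electrical access.

First, we have made a hole in a neuron. A leak could depolarise it and alter its firing, and this wouldn't cancel in a before-and-after comparison. To spoil the project, though, the disturbance would have to persist through the recording or spread through the network. One brief exposure over 2 µm, at the lowest effective power, makes a small, resealable lesion in one cell among very many. Transient excitation or an occasional lost cell is plausible, but network reorganisation is unlikely, and our baseline and neighbouring electrodes let us see either. NeuO is present on both sides, so any effect of it would be hidden, but at this dose with brief imaging it should be small.

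Second, the coupling changes. Larger signals reveal spikes we previously missed, and resealing shrinks them again. We therefore compare rates for the same identifiable unit, and avoid reading amplitude drift as physiology.

The plan is sound. We wash out the dye, allow roughly 15 minutes to settle at stable temperature and pH, record baseline, and porate an active contact, starting at low power. We record broadband, blank the laser artefact, and include some sessions without the laser to measure drift. We take rates, interspike intervals, bursts and synchrony from baseline and the stable period after poration, summarising by preparation and flagging cells with sustained rate jumps, progressive broadening or silence.

Successful poration should turn brief extracellular spikes into larger, mainly positive, intracellular-like waveforms that fade as the membrane reseals. We can read these as spontaneous action potentials, comparing normalised shapes and widths, while remembering that they are attenuated and filtered and give no absolute membrane voltage.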